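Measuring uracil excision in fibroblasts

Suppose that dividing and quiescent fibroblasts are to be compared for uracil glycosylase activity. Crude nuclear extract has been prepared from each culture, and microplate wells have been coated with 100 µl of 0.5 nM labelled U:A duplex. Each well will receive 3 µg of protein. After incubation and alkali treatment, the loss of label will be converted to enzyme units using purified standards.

Add nonspecific competitor DNA to all samples and standards, starting with herring sperm DNA at 1 µg/ml. Without it, extract proteins probably coat the scarce substrate and exclude the glycosylase. Apparent activity is then weak and declines above roughly 0.5 µg of extract per well, although purified standards behave normally. Competitor gives those proteins somewhere else to bind and restores activity proportional to extract. Because the threshold is only approximate, dilute each extract serially and compare the cultures where units per microgram stay constant.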